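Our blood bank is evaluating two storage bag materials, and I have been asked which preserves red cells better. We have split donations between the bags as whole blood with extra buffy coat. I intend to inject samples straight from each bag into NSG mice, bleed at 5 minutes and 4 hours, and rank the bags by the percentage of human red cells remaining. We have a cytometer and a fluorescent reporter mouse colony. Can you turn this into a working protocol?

Change the product first, because your present design could show more than 100% remaining for both bags. A substantial share of human cells, roughly a quarter to a half, can be out of circulation by 5 minutes. With unwashed, leukocyte-rich blood, some apparently come back over the next 2–4 hours. You would be dividing a rebound by a trough, which says little about storage quality.

1. Prepare leukoreduced packed red cells identically from both bags. These should decline without rebounding.
2. Match the mice by weight and give each about one billion cells in 200 µl. Clearance appears saturable, so a smaller dose can vanish disproportionately fast and make a good bag look poor.
3. Confirm that your reporter strain's red cells fluoresce, since some strains label only nucleated cells. Add about 20 µl of these cells, washed, to each dose, and measure the human-to-tracer ratio before injecting.
4. Bleed every mouse at the same early time, ideally 2–3 minutes. Take small samples over the following hours and at 24 hours, when few human cells should remain.
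5. Calculate recovery as the blood's human-to-tracer ratio divided by the injected ratio. Compare the bags on this, and show raw and baseline-normalized frequencies beside it. Check that the tracer holds steady.
6. Include diamide-damaged red cells as a positive control. They should clear faster from about 4 hours.
7. Compare any fitted half-life with the time at which the data actually cross 50% of baseline. Expect around 4 hours, with wide variation. Linear fits tend to run long, and logarithmic fits usually agree better.

If you also need to test the unprocessed blood, locate its trough in a pilot sampled closely from 1 minute. The evidence for rebound comes from one laboratory and its mechanism is inferred, so anticipate a rise without counting on a particular size.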